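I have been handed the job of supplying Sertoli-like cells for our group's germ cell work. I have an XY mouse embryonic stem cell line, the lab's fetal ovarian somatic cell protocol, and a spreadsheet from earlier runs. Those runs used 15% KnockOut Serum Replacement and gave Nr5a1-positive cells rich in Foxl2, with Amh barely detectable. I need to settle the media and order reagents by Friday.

The spreadsheet tells me that being XY will not make these cells testicular. I need WNT inhibition once gonadal induction is underway, so IWR1 heads my order. I will use 20 μM. My habit would be 2 μM, but nobody has established the minimum, so any titration must include 20.

I am tempted to cut BMP4 because it favors the ovary in embryos. Yet functional Sertoli-like cells arise with it present, and I would be gambling on an untested medium. It stays.

After 42 hours of epiblast-like induction, I will use supplemented Glasgow's medium with 10% serum replacement, which reportedly works better. On day 0, I will aggregate with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. On day 2, I will replace CHIR99021 with 3 μM retinoic acid, 30 ng/mL Sonic hedgehog and 1 μM PD0325901. Day 4 medium gets 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9.

Around day 8, I will sort Nr5a1-high, Sox9-high, PDGFRα-negative cells and check Amh induction against a culture without inhibitor.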